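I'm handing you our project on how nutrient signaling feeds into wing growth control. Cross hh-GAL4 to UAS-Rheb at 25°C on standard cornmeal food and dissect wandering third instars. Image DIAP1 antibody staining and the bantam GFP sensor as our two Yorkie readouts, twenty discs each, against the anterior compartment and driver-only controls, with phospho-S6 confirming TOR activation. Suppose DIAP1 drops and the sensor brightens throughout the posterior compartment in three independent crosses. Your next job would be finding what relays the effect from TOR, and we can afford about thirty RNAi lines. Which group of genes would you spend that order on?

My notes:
A brighter sensor means less bantam, so both readouts would point toward reduced Yorkie activity in a compartment where TOR is driving growth. That makes the Hippo cassette tempting, but I should work out what Rheb does to these cells first. Staging and staining variation do not worry me much, given the anterior tissue, driver controls and three crosses. Larger cells could alter apparent intensity, but would hardly push the two signals in opposite directions.

Protein turnover is harder to dismiss. These reporters stand in for Yorkie when synthesis and degradation are otherwise steady, and TOR changes both. Extra translation could brighten stable GFP, while stress could lower short-lived DIAP1. That takes two separate effects, so I still lean toward a real drop in Yorkie output, but repeating the cross cannot distinguish them.

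If it is real, does it mean that TOR signals directly to Hippo? Rheb is commonly treated as a stand-in for being well fed, yet feeding raises insulin signaling and TOR together. Rheb enters below Akt, and sustained TORC1 activity feeds back to suppress the pathway above it. These cells could have strong phospho-S6 alongside weak PI3K, PDK1 and Akt signaling. Since that upstream branch can support Yorkie activity, feedback would explain the otherwise odd direction of the result. Knocking down hippo or warts would raise both Yorkie outputs almost regardless of the relay, teaching me little.

I would spend the order on the feedback route from TORC1 to insulin signaling, with two lines each for about fifteen genes, including S6k, raptor, chico, Lnk, InR, Pi3K92E, Pten, Pdk1, Akt, rictor, foxo and sgg. It is my best single bet, though only at about even odds. Before ordering, I will confirm the effect with diap1-lacZ and a control sensor lacking bantam sites. Each knockdown will then be scored with and without Rheb, at matched UAS dosage, so that a shifted baseline cannot pass for a relay.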